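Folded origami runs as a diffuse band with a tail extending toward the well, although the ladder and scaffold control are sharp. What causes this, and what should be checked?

The likeliest cause is origami sticking together, through blunt-end stacking, too much magnesium or a long anneal that keeps finished structures warm. Incomplete folding comes next. Sharp controls argue against a generally bad gel, but they don't show whether its conditions suit origami.

Start by confirming that both gel and buffer contain about 11 mM MgCl2, and run 1.5 to 2% agarose in 0.5× TBE at around 70 V in an ice bath. Load the sample as it is, diluted fivefold in folding buffer, and diluted to about 5 mM magnesium with 30 minutes at 35 to 40 °C.

If dilution alone sharpens the band, the lane was overloaded or the association is weak. If low magnesium and warming help, suspect stacking, and omit the edge staples or give them tails of four or five Ts.

If nothing changes, suspect misfolding. Check for missing staples, the correct scaffold variant and a five- to tenfold staple excess. Then refold at 10 to 20 nM scaffold across 10 to 24 mM MgCl2, allowing an hour or two for a flat sheet. Multilayer objects can fold within hours too, though some need longer, so compare an overnight ramp with 65 to 50 °C at 15 minutes per degree followed by quick cooling. Choose the fastest, tightest band with the cleanest well.

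Should the smear persist, image it by AFM or negative-stain TEM. Clumps of intact objects call for better edge passivation or less warm time after folding, whereas malformed ones call for a fresh staple pool or revised routing.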